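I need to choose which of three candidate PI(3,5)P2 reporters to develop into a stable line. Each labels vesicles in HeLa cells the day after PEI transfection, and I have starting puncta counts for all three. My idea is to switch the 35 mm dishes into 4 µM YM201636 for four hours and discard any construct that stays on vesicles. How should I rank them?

Your ranking depends on every construct facing the same dissolved dose. YM201636 can precipitate with transfection reagents, and simply switching medium leaves some reagent behind. You could discard a good reporter because its dish was underdosed.

1. Give all dishes, including controls, at least three gentle washes with about 2 mL of warm complete medium. Do this even though transfection was the previous day.
2. Add drug from one batch made in unused medium, with a matched vehicle dish for each construct.
3. Look for new particles against those vehicle dishes after addition and before imaging. Also dose mock-transfected and untransfected cells. Particles or weaker vacuolation in the mock group mean you should redo the run with extra washes. Merely finding vacuoles is insufficient, as a fortieth of your dose has mild effects.
4. Rank by fractional loss: 1 − (puncta per treated cell ÷ puncta per vehicle cell).
5. Confirm with 30 to 100 nM apilimod for four hours before discarding anything.

The warning is based on bench experience and may not cover every reagent, so step 3 is your check for PEI.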